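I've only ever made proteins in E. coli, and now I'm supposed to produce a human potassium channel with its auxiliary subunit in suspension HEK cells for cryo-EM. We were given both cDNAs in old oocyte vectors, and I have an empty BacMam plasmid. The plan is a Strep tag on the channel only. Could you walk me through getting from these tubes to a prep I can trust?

I'd make one virus per subunit and co-infect. Sequence both plasmids first, since old oocyte clones often carry forgotten mutations or truncations.

- Subclone only the coding regions by PCR, each with a Kozak sequence. Leftover upstream bases can sometimes shift initiation to a later methionine, giving a shortened partner that assembles but no longer regulates. Put a cleavable Twin-Strep tag on a channel terminus known to tolerate it, ideally with GFP. Keep the partner's native start, second residue and stop.
- Transfect small cultures and screen detergents and subunit ratios by fluorescence size exclusion. Confirm by patch clamp that the partner modulates the tagged channel.
- Make bacmids in DH10Bac and amplify virus in Sf9 cells to P2.
- Infect HEK293S GnTI-negative cells at 2 to 3 million per mL with 5 to 10% virus in total. After 12 to 18 hours, add 10 mM butyrate and drop to 30°C. Harvest about 48 hours later.
- Solubilize cold in 1% DDM with 0.2% CHS, 150 mM KCl and protease inhibitors. Block biotin with avidin, purify on Strep-Tactin, and run Superose 6 in 0.02% GDN.

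The tag also captures channel without its partner, so look for a symmetric peak containing both proteins and confirm them by mass spectrometry. If the partner has an early internal methionine, check that it runs as one band above a control made to start there. If the partner is scarce, increase its virus, extract in GDN, or give it a second tag. Then concentrate to 3 to 5 mg/mL and freeze grids that day.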